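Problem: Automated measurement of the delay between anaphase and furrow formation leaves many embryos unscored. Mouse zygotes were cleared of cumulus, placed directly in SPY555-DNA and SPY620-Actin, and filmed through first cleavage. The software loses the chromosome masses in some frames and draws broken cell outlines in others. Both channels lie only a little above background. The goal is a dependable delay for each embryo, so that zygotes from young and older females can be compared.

Likely cause: The timing depends on labeling that is too weak, and these embryos were stained inside the zona pellucida. Despite the small size of the dyes, stripping this coat is reported to raise zygote labeling substantially. Smoothing or interpolation cannot reliably recover an onset that was never visible, while stronger illumination or more dye may change the interval itself.

Remedy: Record new movies, treating both age groups alike.

1. Expose small batches of cumulus-free zygotes to acid Tyrode's under constant observation, stopping as soon as the zona has gone.
2. Pass them promptly and gently through several KSOM washes.
3. Label in 500 µL of oil-free KSOM, using working dilutions of 1:1,000 for SPY555-DNA and 1:2,000 for SPY620-Actin. Allow 1.5 hours at 37°C in humidified 5% CO₂.
4. Change to medium containing 1:1,500 of each dye, load the chamber, and only afterward overlay with mineral oil.
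5. Establish new exposures on identically treated embryos, keeping metaphase chromosomes below saturation. The old settings may clip the signal and deliver more light than necessary.
6. Retune the detection thresholds and verify some onsets by eye. For each embryo, subtract the time of anaphase onset from the time of furrow onset.
7. Check division timing and cleavage against unstained controls with and without a zona, so that harm from acid, dye or light is not mistaken for an age effect.

Verification: Support for this remedy is qualitative and comes from a single laboratory. Label intact and stripped siblings in parallel and acquire them at matching, unsaturated settings. For each dye, gain = (stripped intensity − background) / (intact intensity − background).

Avoid simply pooling the old and new movies. Faint labeling can make an onset appear late, and brightness differences between the preparations should not be attributed to maternal age.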